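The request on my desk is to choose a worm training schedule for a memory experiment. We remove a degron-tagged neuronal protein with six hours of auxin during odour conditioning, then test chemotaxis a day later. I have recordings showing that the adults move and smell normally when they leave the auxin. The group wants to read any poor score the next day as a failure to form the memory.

That reading requires movement and smell to be intact on test day, which my recordings cannot establish. Protein may stay low long after washout, and a behaviour with a long delay could fail overnight, imitating forgetting. I will map each function's onset across about 1 to 24 hours of continuous auxin, using age-matched adults because delays depend on stage. I will also measure how long our pulse keeps protein low. Any function with an onset inside that span is at risk, so pulsed, untrained worms must pass both checks at the actual testing hour.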